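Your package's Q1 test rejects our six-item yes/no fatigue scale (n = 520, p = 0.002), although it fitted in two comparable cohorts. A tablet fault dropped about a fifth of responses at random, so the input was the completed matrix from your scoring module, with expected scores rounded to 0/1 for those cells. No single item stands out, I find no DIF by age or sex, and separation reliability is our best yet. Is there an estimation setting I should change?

The likely cause is the completed matrix, so I'd change the input and leave the estimation settings alone. Rounding expected scores gives every missing cell its most probable answer: someone with a 60% chance of yes gets yes every time. The data become more orderly than the Rasch model predicts, and refitting doesn't absorb that. With a fifth of a short scale filled that way, Q1 can reject a true model more often than not, even when the loss was random. It would also explain why no single item stands out and why reliability is your best yet, since the filled cells exaggerate differences between people and count as real information.

Go back to the raw export, code the dropped responses as missing, and refit. Conditional and marginal maximum likelihood both handle randomly missing responses. Expect reliability to fall, possibly below your other cohorts', because people answered fewer items. Report that figure, and replace the difficulties and DIF tests too, as filling from a common model can mask DIF.

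Q1 may still reject somewhat too often with blanks left in, so treat a borderline result cautiously. Cross-check it on the people who really answered all six, which also works if Q1 requires complete rows. That is valid under random loss, but leaves only about 135 if cells dropped independently, so a pass is weak evidence alone. Pair it with an Andersen likelihood ratio test that accepts incomplete data, such as LRtest() in R's eRm. If another analysis needs a full matrix, use 20 or more imputations and pool the results, drawing yes with probability 1/(1 + exp(difficulty - ability)) to keep the randomness the model expects.

For a direct check, take one of the cohorts that fitted, delete 20% of responses at random, and put it through the same scoring and rounding several times. If Q1 and reliability both climb, compared with leaving those cells blank, you have reproduced the artefact.

Should the unfilled data still misfit, check that the fault really was random by tabulating missingness by item, device and date, and that no dropped responses were stored as zeros. Then look for dependent item pairs, with residual correlations more than about 0.2 above the average.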